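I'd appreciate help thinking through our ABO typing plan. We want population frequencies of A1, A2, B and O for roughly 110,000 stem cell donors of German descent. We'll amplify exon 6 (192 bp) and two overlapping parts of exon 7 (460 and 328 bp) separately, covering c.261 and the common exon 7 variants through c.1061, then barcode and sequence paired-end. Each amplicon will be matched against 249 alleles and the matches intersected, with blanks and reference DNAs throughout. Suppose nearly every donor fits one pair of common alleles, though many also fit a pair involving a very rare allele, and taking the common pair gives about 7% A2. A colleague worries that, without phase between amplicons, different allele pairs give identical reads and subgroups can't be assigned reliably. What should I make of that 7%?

The obvious reading is that about 7% of ABO alleles in these donors are A2, which is plausible for a German population.

Your colleague is right that separate amplicons leave some phase unresolved. For example, the c.1061 deletion typical of A2 could sit on the same chromosome as the c.261 deletion, making an apparent A2/O donor really A1 with an unusual O allele. To undo your estimate, though, such alternatives would have to be carried often. Many donors being compatible with a rare allele does not mean that many have it. If those alleles were common, they would also appear with partners that expose them, leaving many donors who fit no common pair. Nearly all of yours fit one. Even if one A2 call in a hundred were wrong, the frequency would move by only about 0.07 percentage points.

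The 7% holds as a population allele frequency. Report it, stating that ambiguities were resolved in favour of common alleles.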